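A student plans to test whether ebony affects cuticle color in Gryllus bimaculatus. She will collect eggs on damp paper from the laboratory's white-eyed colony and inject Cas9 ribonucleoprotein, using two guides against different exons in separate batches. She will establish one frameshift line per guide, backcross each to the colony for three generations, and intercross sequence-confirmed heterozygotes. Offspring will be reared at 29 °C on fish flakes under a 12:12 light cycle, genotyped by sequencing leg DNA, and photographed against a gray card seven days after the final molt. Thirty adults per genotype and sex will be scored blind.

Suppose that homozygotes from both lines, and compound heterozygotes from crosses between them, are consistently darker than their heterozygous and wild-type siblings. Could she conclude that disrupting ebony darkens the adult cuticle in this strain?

Consider what else could travel with the frameshifts and darken a cricket. An unlinked off-target mutation has roughly a one in eight chance of persisting along a lineage through three backcrosses, and a tightly linked one will usually persist. Backcrossing alone therefore leaves some doubt. However, different guides are unlikely to damage the same second gene, and in compound heterozygotes a recessive passenger from either line would be complemented. A shared colony variant would have to track both independently made alleles while sparing their siblings, which is a much less economical explanation.

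Next we compare the pace of tanning with the age at photography. New cuticle develops most of its color over roughly hours to a few days, so by day seven we should be near the settled shade. Timing from each animal's final molt also allows for mutants developing more slowly. This species is already dark, and a ceiling on measurable darkness might conceal an effect, but it could not create the consistent difference we are supposing.

Could pigment supply or the white-eyed background mislead us? Ebony joins dopamine to β-alanine, producing a precursor of pale cuticle, so its loss should leave more dopamine for dark melanin. Diet and temperature may affect how much flows down either branch, but siblings share the fish flakes and the 29 °C rearing. They also share the eye mutation, and any interaction with it falls within a claim restricted to this strain.

We might also worry that leg DNA misrepresents the body, but mosaicism belongs to the injected founders, and these animals inherited their alleles generations later. A frameshift could leave some activity through exon skipping, yet she claims only disruption, which does not require complete loss.

The remaining risk of a misleading result looks small, and she should go ahead as planned. Given that outcome in both lines and their compound heterozygotes, I would be very confident that disrupting ebony darkens the adult cuticle in this strain.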